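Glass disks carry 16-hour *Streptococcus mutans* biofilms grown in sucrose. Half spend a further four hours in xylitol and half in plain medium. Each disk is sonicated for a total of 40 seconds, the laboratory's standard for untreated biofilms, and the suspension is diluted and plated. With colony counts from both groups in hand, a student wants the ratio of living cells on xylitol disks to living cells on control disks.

Suppose a disk releases N living cells, in particles averaging m living cells each. Every viable particle forms one colony, so the dilution-corrected count is C = N/m. For treated (t) and control (c) disks,

Ct/Cc = (Nt/Nc) × (mc/mt).

The colony ratio therefore equals the cell ratio only when particle sizes match. Equal sonication does not guarantee this. Xylitol can toughen the biofilm within four hours, apparently by inducing GbpC, a lectin that crosslinks cells to glucan already present. If mt were five times mc, unchanged cell numbers would look like an 80% loss. This bias is deduced, and its real size is unmeasured.

To remove it, m must approach its minimum in both groups, so the tougher group determines the duration. Sonicate fresh disks for 4, 8, 12 and 16 ten-second cycles. From at least three fields each, calculate

A = area of objects larger than pairs ÷ total cell area.

Area understates thick clumps, so A cannot correct the old counts. Choose the shortest duration giving similarly low A everywhere, verify that control viability is preserved, and repeat both groups at that duration.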